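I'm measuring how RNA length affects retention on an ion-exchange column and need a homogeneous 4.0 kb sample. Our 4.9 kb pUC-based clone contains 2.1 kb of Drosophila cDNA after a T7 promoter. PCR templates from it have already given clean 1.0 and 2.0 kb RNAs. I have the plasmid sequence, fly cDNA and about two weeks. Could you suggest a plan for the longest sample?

The natural first move is to shift the reverse primer out to 4.0 kb. On this clone, that would take the transcript into the pUC replication origin, which can act as an unmarked T7 terminator. Plan on roughly half the molecules ending early, however clean the PCR is. Your shorter templates worked because they ended within the cDNA.

1. **Find your limit.** Trace the sequence the way the polymerase travels and record how far the origin's leading edge is from the start. Reverse primers or cuts before that edge are fine. An empty terminator search does not extend the limit.

2. **Get the missing length elsewhere.** This step matters most. If the edge is at 2.5 kb, insert at least 1.5 kb between promoter and origin, then place the reverse primer at 4.0 kb. Given your deadline, it may be quicker to amplify 4.0 kb of a long transcript from your fly cDNA, adding the T7 promoter through the forward primer.

3. **Count promoters.** You need exactly one. A tailed primer used on a plasmid fragment can accidentally supply a second.

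4. **Try a small batch.** Digest the template with DNase and resolve the RNA under denaturing conditions. Fly sequence could have stopping sites too.

5. **Quantify any shorter product.** Small RNAs take up less stain per molecule. Calculate S as the short band's intensity divided by its length, and F likewise for the full-length band. The share ending early is S/(S + F).

The responsible sequence has not been pinned down, and your buffer or origin orientation may change the loss. If you try the unmodified clone, look for an RNA ending within the origin's coordinates. A more distant reverse primer should not move that band, whereas an upstream insertion should add its own length to it.

Should both redesigns fail, transcribe extra and gel-purify the 4.0 kb RNA before loading your column.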